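An alteration aimed at one function can disable another that uses the same parts, inflating the first one's importance.

Consider ATG2A, which tethers membranes and moves lipids between them. Mutants intended to stop lipid movement can also tether poorly. If one fails in cells, the failure cannot be assigned to transfer alone, even when the protein is correctly located.

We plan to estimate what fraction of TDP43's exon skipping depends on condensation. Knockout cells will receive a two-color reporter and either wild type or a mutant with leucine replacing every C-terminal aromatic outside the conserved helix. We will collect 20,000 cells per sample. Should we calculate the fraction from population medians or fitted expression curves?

Either calculation assigns a many-residue change to one property, so any collateral damage enters the estimate.

| Part | ATG2A | TDP43 |
|---|---|---|
| Intended loss | Transfer | Condensation |
| Extra loss | Tethering | Tryptophan function |
| False reassurance | Normal location | Intact helix |

The fraction will come out much too high. Sparing the helix leaves splicing vulnerable, because the two flanking tryptophans support skipping although droplets don't need them.

Here, a narrower mutant separates the roles. Convert only the disordered segments' phenylalanines to serine, which stops condensation with little splicing loss, and mutate the tryptophans separately. Then plot each cell's skipping signal, divided by its constitutive signal, against protein abundance, and compare the curves.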